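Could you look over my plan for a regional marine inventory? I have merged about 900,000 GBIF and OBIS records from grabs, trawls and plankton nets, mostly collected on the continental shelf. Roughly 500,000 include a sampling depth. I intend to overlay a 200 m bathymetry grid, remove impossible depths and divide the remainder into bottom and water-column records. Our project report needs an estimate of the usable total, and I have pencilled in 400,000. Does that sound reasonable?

I would budget for nearer 250,000. Rejecting everything deeper than its pixel can cost about half of the records with depths, largely on the shelf, and perhaps only one survivor in twenty will be benthic. The likely reason is that grabs and bottom trawls sample at the cutoff, where slight errors can fail whole stations.

Start by dividing the region at a meaningful contour, such as 500 m. Exclude records located on the shallow side that claim a depth beyond it. This usually costs well under 1%.

Next, calculate d = sampling depth − seafloor depth, both positive downward, and choose a tolerance t from the reported depth accuracy. Records are planktonic when d < −t, benthic when |d| ≤ t, and flagged when d > t. Withhold flagged records from the habitat split, but keep them, since they may be valid. Give each check its own line in your report.

Experience elsewhere is mixed, so run a random subset and map its flags before quoting any total.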